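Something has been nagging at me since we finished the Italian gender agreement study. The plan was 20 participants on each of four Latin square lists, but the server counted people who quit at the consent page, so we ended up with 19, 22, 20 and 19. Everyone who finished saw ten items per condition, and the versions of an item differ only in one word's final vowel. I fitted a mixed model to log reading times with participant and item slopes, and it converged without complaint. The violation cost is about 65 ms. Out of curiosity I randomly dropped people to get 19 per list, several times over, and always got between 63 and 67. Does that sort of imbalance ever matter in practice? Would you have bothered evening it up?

No, I wouldn't have bothered, and your result is fine as it stands. With 19, 22, 20 and 19 per list, every participant still contributed equally to every condition. The only imbalance is that each item appeared slightly more often in some versions than in others, and a mixed model with participant and item effects handles that comfortably. Your subsampling confirms it, since 63 to 67 ms is the same finding as 65.

List imbalance matters when it is severe, say 40 people on one list and five on another, particularly if items vary a lot and the analysis averages over them. Item differences can then leak into the condition means. It also matters when people leave because of something in a particular list, since those who remain are a selected group. Yours quit at the consent page, before seeing any sentences.

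Keep all 80 participants and report the model you fitted. One line in the methods covers it: "Lists were completed by 19, 22, 20 and 19 participants, because list assignment preceded consent." For the next study, assigning lists after consent will keep the counts closer, but this one is ready to write up.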